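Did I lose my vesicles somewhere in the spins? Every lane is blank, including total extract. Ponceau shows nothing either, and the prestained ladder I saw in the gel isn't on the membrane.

This points to a failed transfer, since the ladder never went through your spins. Your vesicles may be fine.

1. If the ladder has left the gel, suspect a reversed sandwich or leads. Put the membrane on the positive side of the gel. Ladder colour on the cathode-side paper confirms reversal.
2. If it's still in the gel, check the current, contacts and buffer, then transfer that gel again.
3. If you used PVDF, make sure it was wetted in methanol for 30 seconds, or it won't bind protein.

Test the setup with ladder and spare extract, typically at 100 V for an hour in a cold tank, and check with Ponceau before rerunning your fractions.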